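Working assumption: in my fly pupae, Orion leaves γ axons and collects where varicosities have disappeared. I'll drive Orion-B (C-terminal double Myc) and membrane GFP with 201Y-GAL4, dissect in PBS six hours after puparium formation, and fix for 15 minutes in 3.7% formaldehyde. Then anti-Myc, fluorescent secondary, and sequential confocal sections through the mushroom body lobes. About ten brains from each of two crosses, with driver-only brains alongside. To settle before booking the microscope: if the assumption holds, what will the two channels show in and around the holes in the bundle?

Whole-mount immunostaining works best on proteins anchored in cells, because it relies on the antigen staying put through dissection and becoming crosslinked before washing. A freely soluble secreted protein could be lost in PBS, leaving falsely empty holes. Orion that collects at particular sites, however, is presumably retained on membranes, debris or matrix, and these sites lie within an intact brain. The holes are gaps in the labelled axons, generally containing glial processes and remnants, so there is material to crosslink to. Fifteen minutes of formaldehyde may lose some free protein but is unlikely to erase a bound deposit. Ordinary detergent permeabilization after fixation should give antibodies access.

Another concern is whether the two labels can separate when both are made by the same neurons. Membrane GFP remains with axonal membrane and fades as that membrane is cleared, whereas a C-terminal Myc tag survives signal peptide removal and should travel with Orion. Separation of the tag would require an additional, efficient cleavage, which nothing here suggests. Some Myc will remain inside axons, so the informative signal is that lying beyond their GFP outlines in single optical sections.

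If the assumption holds, the GFP channel should show dark holes bordered by surviving γ axons, perhaps with occasional fluorescent fragments. The Myc channel should show signal within those holes, as patches, puncta or a lining along their edges. The merge should therefore contain Myc-positive, GFP-poor holes, with some overlap in surrounding axons and remaining varicosities. Driver-only brains should show only background anti-Myc staining.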